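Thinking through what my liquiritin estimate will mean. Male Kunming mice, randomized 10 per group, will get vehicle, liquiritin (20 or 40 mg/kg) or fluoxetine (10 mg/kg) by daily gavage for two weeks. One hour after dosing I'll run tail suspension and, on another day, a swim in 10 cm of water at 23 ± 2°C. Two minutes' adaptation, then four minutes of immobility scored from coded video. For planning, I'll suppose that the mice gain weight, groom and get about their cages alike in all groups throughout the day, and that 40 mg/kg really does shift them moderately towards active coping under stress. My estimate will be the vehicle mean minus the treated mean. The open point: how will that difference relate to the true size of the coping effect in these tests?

These tests were developed in ordinary albino laboratory mice and rely on animals that move normally, float readily and hang without climbing their tails. Kunming mice are Swiss-derived outbred albinos and fit that description well. Tail climbing is chiefly a problem in C57BL/6 mice.

The main way your difference could overstate coping is if liquiritin were a general stimulant, shortening immobility in both tests. That would need an appreciable increase in activity an hour after dosing. You have supposed that the groups move and groom alike throughout the day, which covers that window and leaves little room for this explanation. Matching weight gain also makes a difference in buoyancy unlikely.

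Water depth deserves a thought, because a large mouse may touch the bottom with its tail at 10 cm. This is nevertheless a conventional depth for mice, and similarly sized groups share the same opportunity. It would seriously compress the difference only if animals routinely propped themselves up, which should be uncommon and would be obvious on your videos.

Under your assumptions, vehicle minus treated immobility should be positive and a fair estimate of the true, moderate coping effect in each test, with no substantial inflation or shrinkage expected. With ten mice per group it may land well above or below the true value by chance, and could miss significance. Report it separately for each test, in seconds out of the 240 scored, with its confidence interval.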